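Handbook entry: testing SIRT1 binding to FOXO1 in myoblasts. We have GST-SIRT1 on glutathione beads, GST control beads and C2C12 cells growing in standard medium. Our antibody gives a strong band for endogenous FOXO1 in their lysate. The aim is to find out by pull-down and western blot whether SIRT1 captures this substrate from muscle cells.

1. Give living cultures 10 mM nicotinamide for 24 hours, adjusting if viability suffers. Otherwise, cellular sirtuins may strip the acetyl groups the bait recognizes, leaving FOXO1 that blots well but binds poorly. Inhibitor added at lysis cannot restore them.
2. Grow vehicle-treated dishes alongside to reveal what treatment changes.
3. Incubate both lysates with both resins, omitting NAD⁺ to limit catalysis.
4. Divide each bound signal by its own input, because treatment can alter FOXO1 abundance. Increased capture suggests substrate recognition without proving it, since nicotinamide inhibits sirtuins broadly.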